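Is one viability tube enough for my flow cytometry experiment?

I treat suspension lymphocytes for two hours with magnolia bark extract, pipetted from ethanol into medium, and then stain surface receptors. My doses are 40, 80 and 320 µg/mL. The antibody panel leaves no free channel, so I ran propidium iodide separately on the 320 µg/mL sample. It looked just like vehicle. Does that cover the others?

Best answer: No. Membrane-damaging constituents may precipitate at 320 µg/mL yet stay dissolved at 40 or 80, whichever instrument detects the leakage. Evidence for such reversals is limited, so check your extract directly.

Run propidium iodide after two hours on doubling doses from 5 to 320 µg/mL, with equal ethanol, plus vehicle and permeabilized controls. Starting at the bottom, keep only doses below the first that clearly increases staining. Also measure absorbance of cell-free mixtures before and after gentle centrifugation. A percentage loss that increases with dose points to precipitation.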